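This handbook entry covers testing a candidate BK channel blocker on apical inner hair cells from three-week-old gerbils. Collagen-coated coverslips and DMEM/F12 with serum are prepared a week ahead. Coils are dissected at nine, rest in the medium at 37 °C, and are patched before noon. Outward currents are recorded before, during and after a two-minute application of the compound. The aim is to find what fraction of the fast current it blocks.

1. Check the time since dissection. Days in millimolar calcium suppress resting transduction long enough to abolish BK current, by roughly day 5, and bring back the immature inward rectifier. These coils are only hours old, so use ordinary medium without lowering calcium.
2. Measure current near −25 mV, 0.7–1 ms after stepping from −84 mV, because BK dominates that early.
3. Calculate block as 1 − (current in compound / baseline current), since each cell is its own control.
4. Confirm recovery on washout to exclude rundown, then attribute the reduction to the compound.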